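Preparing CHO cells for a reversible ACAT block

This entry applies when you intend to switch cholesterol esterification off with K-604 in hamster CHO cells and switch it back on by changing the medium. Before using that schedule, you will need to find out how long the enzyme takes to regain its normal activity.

A quick oleate pulse would misrepresent recovery, because intact CHO cells esterify well above vehicle after K-604 removal.

1. Wash treated and vehicle cells alike, lysing samples beforehand and at intervals, so each has a matched control.
2. Assay lysates in mixed micelles with excess cholesterol to standardize the enzyme's surroundings.
3. Confirm that unwashed, treated samples remain inhibited, since timing depends on that baseline.
4. Record when activity per milligram of protein regains vehicle levels. N9 microglia need about an hour, but CHO cells may differ, so schedule from your own curve.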